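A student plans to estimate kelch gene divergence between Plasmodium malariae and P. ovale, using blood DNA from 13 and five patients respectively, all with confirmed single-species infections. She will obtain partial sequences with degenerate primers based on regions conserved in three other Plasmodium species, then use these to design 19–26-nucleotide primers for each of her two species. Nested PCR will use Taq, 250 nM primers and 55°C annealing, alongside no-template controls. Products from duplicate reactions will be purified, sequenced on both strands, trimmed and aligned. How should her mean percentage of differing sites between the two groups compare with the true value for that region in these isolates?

A Sanger trace reports the predominant base at each position among the amplified molecules. The divergence estimate will therefore be distorted only if the wrong template dominates or errors become common in the product.

The first possibility is amplification of something else in the blood, such as a human kelch-family gene or another malaria species. Human DNA is abundant, and degenerate primers can misprime at 55°C. However, the final products must satisfy two successive pairs of specific primers, and human kelch genes are too distant to pass as Plasmodium sequence in an alignment. If the intended gene were absent, the result would be no band, mixed traces or an obviously unrelated sequence. Another parasite's orthologue would be more convincing, but confirmed single-species infections leave little opportunity for it, and carryover should show in the no-template controls.

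Taq errors could also add false differences. Even after nested PCR, these amount to roughly one per thousand bases or a few times that in individual molecules, scattered across positions, so direct sequencing largely averages them away. An early error from very few templates could reach the trace, but is unlikely to recur in the duplicate. One surviving error in 700 bases would shift a comparison by about 0.14 percentage points, against an expected divergence of very roughly 10% or more.

Finally, P. ovale comprises two distinct lineages, and primers designed from one could miss the other. That would appear as failed samples, and would barely shift the mean because both lineages should be similarly distant from P. malariae.

Her mean percentage of differing sites should therefore closely match the true value for that region in these isolates, with no appreciable bias in either direction, once primer sequences and poor-quality ends have been trimmed.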